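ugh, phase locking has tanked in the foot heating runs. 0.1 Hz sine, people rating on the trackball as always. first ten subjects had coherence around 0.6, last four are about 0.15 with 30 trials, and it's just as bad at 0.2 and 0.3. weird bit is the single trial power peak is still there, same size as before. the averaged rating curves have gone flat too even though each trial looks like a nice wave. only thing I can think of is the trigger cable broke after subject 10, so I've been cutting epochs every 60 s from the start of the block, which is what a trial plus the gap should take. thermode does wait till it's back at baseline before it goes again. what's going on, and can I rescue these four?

Your epochs have almost certainly drifted, and the four are probably rescuable. The thermode's wait makes trial length vary, so 60 s cuts scramble phase but preserve power, flattening the averaged ratings too. For 30 trials, 0.15 is chance.

Recut the continuous EEG using the first option available:

1. Take onsets from the thermode log or temperature trace, anchored to block start.
2. Use trial timestamps from the task or trackball software.
3. Cross-correlate each rating trace with the first ten subjects' average and shift the EEG by that lag. This adds jitter and loses absolute latency, so validate it on a subject with good triggers.

The averaged ratings should recover with either log method. Don't align on the EEG itself, which manufactures phase locking. Failing all three, report single-trial power, and replace the cable before subject 15.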